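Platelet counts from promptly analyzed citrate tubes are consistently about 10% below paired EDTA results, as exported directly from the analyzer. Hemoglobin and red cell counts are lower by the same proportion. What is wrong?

Nothing is wrong. This is the expected dilution from the liquid citrate. A standard tube holds one part anticoagulant to nine parts blood, whereas spray-dried EDTA adds essentially no volume, and the analyzer reports whatever it aspirates. Hemoglobin and red cells falling by the same proportion confirms it, since clumping would lower platelets selectively.

Multiply the citrate results by 1.11, so that a platelet count of 225 becomes 250 × 10⁹/L. The same factor applies to other cell counts, hemoglobin and hematocrit, but not to MCV, MCH, MCHC or MPV. Keep the raw export and put corrected values in a separate column so nobody corrects them twice. Fill tubes to the mark, because underfilling increases the dilution, and keep analyzing them promptly.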